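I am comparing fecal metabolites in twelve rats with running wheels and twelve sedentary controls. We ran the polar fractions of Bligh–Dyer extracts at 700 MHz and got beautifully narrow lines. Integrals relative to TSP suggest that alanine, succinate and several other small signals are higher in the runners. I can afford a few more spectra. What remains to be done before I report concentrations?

Most people would apply a linear baseline correction and normalize to total area. Neither removes the curved, sample-dependent background that Bligh–Dyer extracts can carry under narrow lines. It adds its mean height times the window width to each integral, so several weak signals can rise together falsely.

Plot all spectra on the same axes and inspect the gaps between peaks at 1–5 ppm. If they fan out, spend your extra runs on matched aliquots from both groups, spun through ten-times-rinsed 3 kDa filters for 30 minutes at 14,000 × g and 4 °C.

For each original phased spectrum y, compute z(i) = y(i) − min[y(i−n), …, y(i+n)], where n = W/(Hz per point). Zero it by subtracting the average of its first sixteenth, which must contain no peaks. Try widths around W = 175 Hz, and give every rat the one that best reproduces the filtered baselines.

Mask the widened water region and integrate again. Report differences that withstand nearby widths and also show in the filtered aliquots. Since consistent baselines do not prove accuracy, confirm alanine and succinate by standard addition.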